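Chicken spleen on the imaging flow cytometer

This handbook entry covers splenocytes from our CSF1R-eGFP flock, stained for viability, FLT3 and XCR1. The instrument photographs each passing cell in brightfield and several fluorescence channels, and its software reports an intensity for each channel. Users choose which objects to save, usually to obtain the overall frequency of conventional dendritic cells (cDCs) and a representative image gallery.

Green images arise from transgene expression, which tracks CSF1R imperfectly. Roughly a fifth of splenic cDCs look dark or faint despite having equally abundant surface receptor.

1. Save objects regardless of eGFP, because collecting only green ones loses those cDCs permanently.
2. Gate FLT3-high XCR1-positive cells among all focused live singlets, because these markers identify both fractions.
3. Take your frequency and gallery from that entire gate, so both represent all cDCs.
4. Describe eGFP last, in every bird, because evidence for the dark fraction's usual size is limited.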